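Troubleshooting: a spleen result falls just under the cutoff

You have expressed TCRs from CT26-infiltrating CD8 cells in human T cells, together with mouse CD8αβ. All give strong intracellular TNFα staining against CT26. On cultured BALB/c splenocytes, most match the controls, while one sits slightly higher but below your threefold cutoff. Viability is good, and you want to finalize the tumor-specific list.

**Possible cause:** Real self-recognition can leave TNFα almost at baseline. Splenocytes probably supply enough antigen for degranulation but too little for much cytokine production. The completely flat receptors therefore need retesting too.

**Remedy:** Repeat on dye-labeled fresh and cultured splenocytes, with fluorescent anti-human CD107a present from the outset. Add monensin and brefeldin A one hour in, then stain TNFα at five hours. Analyze live, dye-negative cells bearing mouse TCRβ and mouse CD8.

Drop the threefold rule. Each marker's background is the higher of the receptor's medium control and irrelevant TCRs on the same splenocytes. A repeatable rise of more than three negative-control standard deviations indicates self-reactivity, even in CD107a alone. Verify small rises with class I blockade.

**Before signing off:** List only receptors negative for both markers, with working controls, and mark them provisional because other tissues remain untested. How often TNFα misses self-reactivity is unknown. Titrating a known peptide with its matching TCR will show the sensitivity gap in your hands.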